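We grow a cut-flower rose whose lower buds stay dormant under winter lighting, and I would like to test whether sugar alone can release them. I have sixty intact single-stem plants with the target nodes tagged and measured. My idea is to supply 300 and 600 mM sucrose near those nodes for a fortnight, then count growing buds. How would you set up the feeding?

The usual first choice is a cotton wick through the stem, but I would not even pilot your doses that way. Both can crystallize on the fibers, including when the wick is shielded from drying, leaving plants underfed by an unknown amount. Reserve wicks for hormones and sugar up to 200 mM.

Keep both doses, at 103 and 205 g/L, and use the leaf at each tagged node. Leave only its two basal leaflets and immediately stand the freshly cut rachis, its central stalk, in a secured 1.5 mL tube of solution. Maintain the liquid above the cut. After seven days, shorten the rachis by 0.5 cm and resubmerge it straight away to give it a fresh absorbing surface.

Run rachis-fed mannitol at corresponding osmolarities, plus wick-fed 200 µM benzylaminopurine as a positive control. Uptake is not established across cultivars or beyond day eight, so weigh tubes against an evaporation blank and trace some ¹³C-sucrose into stems and buds. Should sugar do nothing, report that for your winter lighting only.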